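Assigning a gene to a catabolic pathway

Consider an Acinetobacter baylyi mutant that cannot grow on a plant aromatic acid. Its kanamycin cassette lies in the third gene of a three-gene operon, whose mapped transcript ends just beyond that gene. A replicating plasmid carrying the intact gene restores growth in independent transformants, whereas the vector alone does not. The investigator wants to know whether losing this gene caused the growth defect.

Rescue can mislead when an insertion silences later genes in a transcript, since recombination between plasmid and chromosome may switch them back on. Here the disrupted gene comes last, so there are no later genes to silence or restore. Even if the plasmid did recombine, it would restore only the gene being tested.

The standard reading therefore holds. Compare growth of the wild type, mutant, vector control and complemented strain on the same medium. Recovery with the gene, and none with vector alone, supports the conclusion that its loss caused the defect.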